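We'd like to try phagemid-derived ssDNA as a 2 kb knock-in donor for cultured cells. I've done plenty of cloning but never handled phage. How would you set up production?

I'd use a standard phagemid with M13KO7 helper, which takes about three days after cloning.

1. Clone the donor, with 300 to 500 nt homology arms and a disrupted guide site, into pBluescript II. The f1 origin's orientation determines which strand you get.
2. Transform XL1-Blue, selecting with ampicillin plus tetracycline to retain the F′ needed for infection.
3. Grow 100 mL in 2xYT with ampicillin at 37 °C to OD600 0.5. Add about 10 helper phage per cell, stand for 30 minutes, then shake for 45.
4. Add kanamycin to 50 µg/mL and shake overnight.
5. Spin out the cells twice. Precipitate the supernatant with 4% PEG 8000 and 0.5 M NaCl for an hour on ice, then spin at 12,000 g for 20 minutes.
6. Resuspend, treat with DNase I, stop with EDTA, then extract with phenol-chloroform and ethanol precipitate. Expect tens of micrograms.
7. Remove endotoxin, check for helper DNA on a gel, and sequence the donor.

For more DNA, add flasks, since yield can depend on how many cells you initially infect. Infecting earlier or diluting afterwards works in some labs, but compare yields on a gel before relying on either.

The product is a roughly 5 kb circle including backbone. Circles can work as donors, but include flanking restriction sites so you can anneal oligos, cut out the 2 kb strand and gel purify it if needed.

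Use filter tips and bleach, because phage spreads readily to other F′ cultures. For a single pilot, buying ssDNA or using PCR with lambda exonuclease is quicker.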